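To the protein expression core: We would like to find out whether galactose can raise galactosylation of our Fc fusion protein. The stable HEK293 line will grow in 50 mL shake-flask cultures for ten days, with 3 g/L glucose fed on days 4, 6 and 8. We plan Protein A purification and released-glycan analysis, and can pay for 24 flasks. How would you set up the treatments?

Thanks for the details. Your design has to allow for the fact that the test nutrient will arrive alongside a large, repeated supply of a similar one. A modest extra may do little in that position, possibly because it never makes up much of what the cells take in.

Each of your feeds brings about 17 mM glucose, so a few millimolar galactose would be a minor ingredient. You could get unchanged glycans and abandon a useful additive. In fed-batch CHO cultures, sugars that look inactive as boluses can work when they replace a substantial share of the glucose feed. Results differ among labs, however, and dose or timing could explain the benefit. For HEK293 it is only a suspicion, which these flasks should test.

We propose holding each feed at 3 g/L total sugar, with galactose supplying 0, 10, 21, 42 or 83% by mass. At 42%, that means 1.26 g/L galactose and 1.74 g/L glucose on all three days. A sixth group would get the same 1.26 g/L on the same days on top of full glucose, and should respond less if the ratio matters. Triplicates come to 18 flasks.

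We will follow residual glucose, viability and osmolality, and lower the galactose share if glucose runs out. You should then take forward the lowest share that gives a useful shift at an acceptable yield.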